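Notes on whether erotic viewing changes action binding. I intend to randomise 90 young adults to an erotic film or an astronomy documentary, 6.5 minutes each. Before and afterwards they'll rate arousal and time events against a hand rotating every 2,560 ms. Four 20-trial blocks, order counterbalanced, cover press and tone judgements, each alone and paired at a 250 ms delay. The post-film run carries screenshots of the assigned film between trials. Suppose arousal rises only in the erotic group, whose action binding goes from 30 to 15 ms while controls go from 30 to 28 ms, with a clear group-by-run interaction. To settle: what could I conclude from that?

I could conclude that the erotic viewing condition reduced action binding by about 13 ms relative to the control condition: a 15 ms fall against a 2 ms fall. The perceived time of the press shifted less towards its tone. Randomisation and the clear interaction support a causal reading, and the ratings confirm that the manipulation raised arousal.

Could simply adding pictures to the second run have shifted the timing judgements? To explain the interaction, that would have to affect one group more than the other. Both groups get screenshots on the same schedule, so any general interruption effect, along with practice or fatigue, cancels in the comparison. Controls also barely moved. And because binding is the difference between paired and press-alone judgements, a uniform shift in clock reading subtracts out. The design can stay as it is.

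I would report the 13 ms difference with its confidence interval, as an effect of the erotic film plus its reminder images, accompanied by increased arousal. Tone binding gets its own analysis.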